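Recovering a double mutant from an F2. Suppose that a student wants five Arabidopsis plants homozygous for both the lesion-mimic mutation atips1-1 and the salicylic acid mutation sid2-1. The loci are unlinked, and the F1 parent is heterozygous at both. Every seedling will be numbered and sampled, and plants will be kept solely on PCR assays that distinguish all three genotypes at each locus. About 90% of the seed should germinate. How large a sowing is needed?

The genotypes in an F2 arise from the random union of gametes. One quarter of the F1's gametes carry both mutant alleles, so one offspring in sixteen receives both from each side and is a double homozygote.

Planning can go wrong when lesions stand in for genotype. One copy of sid2-1 prevents visible lesions in atips1-1, so a recessive model overestimates both the lesioned yield and the chance that a clean plant is a double mutant. Here, however, plants are chosen entirely by PCR. Dominance affects how a genotype looks and leaves its frequency unchanged, so the ordinary Mendelian calculation is correct and no dominance test is needed.

1. Set the target at k = 5 and the probability per seedling at p = 1/4 × 1/4 = 1/16.

2. Allow for chance. Eighty seedlings would give five on average but would often give fewer. For roughly 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is at least k. At N = 192, the expected count is 12 and the margin is about 6.7, leaving 5.3.

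3. Allow for germination. Dividing 192 by 0.9 and rounding up gives 214 seeds.

4. Number 192 seedlings and extract DNA from a small piece of leaf from each, keeping plant and tube labels matched.

5. Assay every sample at the first locus, including wild-type, heterozygous, homozygous mutant and no-template controls. Expect about 48 atips1-1 homozygotes.

6. Assay those samples at SID2 with the corresponding controls. About a quarter, or 12, should also be homozygous for sid2-1. Repeat any failed or ambiguous reaction.

7. Grow on at least five plants that are homozygous mutant in both assays, and collect their seed separately.

The student should sow 214 seeds and allow for about 240 genotyping assays, plus controls and repeats.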